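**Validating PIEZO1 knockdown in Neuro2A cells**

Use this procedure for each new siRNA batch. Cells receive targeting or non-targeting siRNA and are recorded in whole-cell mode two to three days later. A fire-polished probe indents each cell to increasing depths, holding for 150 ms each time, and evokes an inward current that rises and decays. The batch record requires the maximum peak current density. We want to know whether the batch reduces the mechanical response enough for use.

Indentation can mislead when the decay is used to judge inactivation, because the cell relaxes during the hold and channels probably deactivate. Here the readout is peak amplitude, which is reached around the end of the probe's movement, and no conclusion rests on the later decay. Ordinary poking is appropriate.

1. **Record both groups on the same days, with their identities hidden.** Responses vary with passage and culture condition, and blinding keeps cell selection fair.
2. **Choose isolated, transfected cells of similar size.** Neighbours can couple electrically and change how a cell deforms.
3. **Hold at −60 mV and note capacitance and series resistance.** Apply the same quality limits to both groups, since poor access distorts large currents.
4. **Locate the point where the probe first touches the cell.** Measure all depths from there, keeping the angle and speed constant so that stimuli are comparable.
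5. **Advance in 0.5 µm increments, at least ten seconds apart.** The rest lets channels recover, so earlier pokes do not depress later peaks.
6. **Cover the same depth range in both groups.** A cell lost early may never have reached its maximum, so set a minimum depth for inclusion beforehand.
7. **Divide the largest baseline-subtracted peak by capacitance.** This gives pA/pF and corrects for cell size. Keep healthy nonresponders, because discarding them understates knockdown.
8. **Calculate percentage reduction as 100 × (1 − mean targeting density/mean control density).** Report a confidence interval and repeat across independent transfections, since delivery varies.
9. **Accept the batch if it meets the project's preset criterion.** Record the result as a reduction in poke-evoked peak current. Pressure clamp is unnecessary for this decision.

Laboratories report mixed findings on how much relaxation shapes these currents. Check on a few control traces that the peak arrives near the end of the ramp on your rig.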